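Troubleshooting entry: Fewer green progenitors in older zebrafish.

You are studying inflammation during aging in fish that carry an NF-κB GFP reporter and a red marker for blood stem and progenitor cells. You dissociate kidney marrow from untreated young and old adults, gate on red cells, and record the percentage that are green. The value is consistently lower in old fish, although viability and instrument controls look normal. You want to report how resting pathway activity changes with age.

Possible causes: Signaling may have fallen, but it could also have risen. Weak, persistent activity may produce too little GFP to score, and strongly activated progenitors may mature and leave the red gate. When positives are uncommon, a simple model is:

Green fraction ≈ rate of detectable activation / (GFP loss rate + excess exit rate of activated cells).

Doubling the denominator halves the green fraction even though activation is unchanged.

Procedure:

1. Measure the pathway without the reporter. This step matters most. Sort fresh red cells regardless of GFP, keep them cold, and quantify endogenous targets such as nfkbiaa and il6. Add a p65 activation assay if you have an antibody validated in zebrafish.
2. Score GFP separately in the most primitive cells and their downstream progeny in each fish. A deficit confined to primitive cells in old animals is consistent with selective exit.
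3. Split cells from each age between vehicle and a stimulus known to activate the reporter in young fish. Try eight hours initially. Do not assume that mouse LPS doses will work. Weak induction in old cells points to silencing or impaired signaling.
4. Sort green and nongreen progenitors at both ages and compare self-renewal from equal inputs, using a validated replating or transplantation assay. Calculate the deficit as 1 − (output of green cells / output of nongreen cells).

Decision: Report lower basal signaling only if the endogenous measures also fall. If they rise, report increased activity. Normal induction together with a larger deficit in old fish then supports loss of activated progenitors.

Caution: These explanations come from limited evidence in one mouse reporter line, and neither has been shown directly. They may not apply to a sensitive fish reporter or to cells that retain their identity. Lineage tracing would be needed to establish exit.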